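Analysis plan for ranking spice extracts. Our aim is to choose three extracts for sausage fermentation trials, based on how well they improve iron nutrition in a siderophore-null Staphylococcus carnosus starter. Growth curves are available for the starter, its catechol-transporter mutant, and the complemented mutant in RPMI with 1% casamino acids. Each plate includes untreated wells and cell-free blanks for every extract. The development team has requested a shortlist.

Ranking will wait until the untreated wells have been examined. Casamino acids sometimes supply catechol-like compounds that carry iron into transporter-positive cells. A starter already fed this way may respond little to an excellent extract, making the shortlist largely a ranking of noise or unrelated nutrients.

Starter growth alongside mutant failure in untreated wells will be treated as a warning. Because prevalence among suppliers is unknown, we will test our own lot. Washed cells will be grown without extract in plain and supplemented RPMI, each with and without 20 µM FeCl₃. A supplement-dependent gap closed by both iron and complementation will indicate background delivery. A gap persisting with iron will prompt a search for another defect.

If background delivery is found, we will repeat the screen in plain RPMI, adding purified amino acids only if iron-replete yield requires them. The medium must give poor unaided growth, iron rescue of both strains, and rescue of the starter but not the mutant by a known catechol.

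Extracts will then be ranked by blank-corrected OD with extract minus OD without it. Gains that diminish in the mutant and return on complementation will be assigned to catechol uptake.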